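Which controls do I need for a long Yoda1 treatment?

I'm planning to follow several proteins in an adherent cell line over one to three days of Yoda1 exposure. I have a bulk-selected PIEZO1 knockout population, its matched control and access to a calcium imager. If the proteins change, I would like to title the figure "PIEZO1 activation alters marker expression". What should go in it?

The standard offering is a panel showing no calcium rise in the knockout, and its weakness is that it speaks only for the acute response. MDA-MB-468 breast cancer cells with a pooled knockout lose that rise completely, yet in low serum Yoda1's vimentin increase and E-cadherin decrease are only partly reversed. By contrast, slow effects vanish or drop markedly with PIEZO1 loss in HK2 cells and megakaryocytes. Different labs get different results, so test your line.

Show every protein in knockout and control cells, treated in parallel with vehicle or Yoda1 at the dose and duration you intend to cite. Assign to the channel only the response that goes missing.

Why might some persist? Yoda1 could have other targets, or the pool could keep activity too faint for calcium imaging but sufficient over days. Neither explanation is established, and the plan is the same under both. Before claiming an off-target effect, try your key protein in validated null clones and see whether it still responds. Reserve your title for the changes that knockout removes.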